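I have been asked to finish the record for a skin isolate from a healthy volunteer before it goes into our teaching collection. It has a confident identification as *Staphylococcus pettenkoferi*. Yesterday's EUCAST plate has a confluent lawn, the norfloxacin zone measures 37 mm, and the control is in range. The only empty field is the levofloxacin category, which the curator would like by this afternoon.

Can I infer it from norfloxacin? That goes wrong in this species when a zone clears the 17 mm cutoff yet falls far short of the usual 36 mm or so. Resistant isolates can sit in the low twenties, and a reading there would send me to measure a levofloxacin minimum inhibitory concentration. Mine is 37 mm, so there is no shrinkage to explain, and nobody's treatment depends on it. I will use the screen as normal and enter "susceptible, increased exposure" (I), marked as inferred.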